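Activity staining of a gel is meant to reveal every working form of a hydrogenase, an enzyme that uses hydrogen. Under the few percent of hydrogen in an anaerobic chamber, some bands develop while even a major complex stays invisible until pure hydrogen is supplied. The forms probably differ in how much gas they require.

Worm geneticists meet something similar when they recreate a mutation that rescues a heat-sensitive lethal strain. At the temperature that the original isolate tolerated, possibly with help from other variants, almost nothing hatches. Slightly cooler, rescue is plain. In both cases, conditions suited to the best performer conceal a capable one.

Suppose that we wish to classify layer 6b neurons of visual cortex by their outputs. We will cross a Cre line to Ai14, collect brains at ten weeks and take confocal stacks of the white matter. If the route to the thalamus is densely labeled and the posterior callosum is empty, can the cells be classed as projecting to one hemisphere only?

The classification relies on one level of labeling to expose both large and small pathways. The thalamic route matches the readily stained band or the original worm isolate, while crossing axons match the hidden complex or the partial rescue. Probably because such axons are thin and scattered, Ai14 can miss them, and the cells would be misclassified. Unlike a gel band, moreover, they have no clear background at their destination, where local axons are also red.

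The labeled route gives no assurance about the empty one. Inject one hemisphere with a strong Cre-dependent GFP virus, beginning at 200 nL and including large injections, and wait three to four weeks. Verify that green somata are red and restricted to the injected layer 6b. Then section the opposite visual cortex as well as the callosum, because branches can appear there without any identifiable midline crossing.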